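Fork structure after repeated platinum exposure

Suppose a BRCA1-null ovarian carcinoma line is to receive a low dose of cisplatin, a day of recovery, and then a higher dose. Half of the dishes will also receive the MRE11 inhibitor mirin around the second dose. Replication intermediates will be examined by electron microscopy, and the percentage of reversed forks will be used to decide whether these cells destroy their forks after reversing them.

A hasty report would call any recovery of reversed forks proof of degradation. In cisplatin pre-dosed BRCA1-null ovarian cells, mirin can restore reversed forks even though DNA fiber tracts are intact without it, and it also reduces detectable gaps. Such cells probably form fewer reversed forks. Mirin might steer forks from repriming into reversal, or block resection too slight for fibers to register.

The essential check is a fiber assay, with and without mirin, on the same two-dose schedule. Label with IdU for 20 minutes, then with CldU during the second dose, and measure IdU tracts on at least 150–200 two-color fibers per condition. Also score the micrographs for single-stranded gaps on daughter arms, leaving out the junction.

If tracts are intact, try scoring reversal with and without mirin in identically treated BRCA-proficient cells, including a control with no first dose. Low reversal that rises supports redirection, whereas high, unchanged reversal settles nothing.

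Conclude degradation when tracts shorten and mirin prevents it. Otherwise, report only that reversal is mirin-sensitive.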